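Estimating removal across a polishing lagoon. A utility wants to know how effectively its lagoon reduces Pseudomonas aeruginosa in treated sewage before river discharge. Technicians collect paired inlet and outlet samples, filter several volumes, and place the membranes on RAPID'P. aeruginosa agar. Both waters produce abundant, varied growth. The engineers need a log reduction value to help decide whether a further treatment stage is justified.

A log reduction is only as sound as its two counts. Because the background flora can change across a lagoon, counting errors cannot be assumed to cancel.

Two errors matter here. Most P. aeruginosa colonies from effluent are tinged brown, and most purely blue or green colonies are other organisms, so the manufacturer's colour rule largely counts the wrong population. In addition, some bacteria form colonies on a membrane although they cannot grow on the agar beneath. The reason is unsettled, but the effect allows a cheap confirmation.

Incubate the membranes at 41.5 °C for 21 ± 3 hours and choose those with 10–80 colonies. Regard all blue, green, brown and mixed colonies as presumptive. Restreak each directly on the same agar, up to eight per plate, and incubate under the same conditions. Retain those that regrow with a target colour. Roughly a quarter will fail, but very few of those will be P. aeruginosa. Any isolates destined for a collection still need MALDI-TOF identification.

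For each sampling point, calculate the concentration per 100 mL as C = 100 × retained colonies / millilitres filtered. The log reduction is log10(C at inlet / C at outlet).

Support for these proportions is narrow, so validate the procedure in both waters. Identify every colony on several membranes regardless of colour, streaking each on non-selective agar in parallel so that failures remain available. Tally true and false positives (TP, FP) and true and false negatives (TN, FN). Before and after restreaking, calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and the false share of presumptives as FP/(TP+FP). The false share should fall markedly while sensitivity holds nearly steady. Repeat this check for any other temperature or medium, since the benefit does not extend to every agar, mPA-C being one exception.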